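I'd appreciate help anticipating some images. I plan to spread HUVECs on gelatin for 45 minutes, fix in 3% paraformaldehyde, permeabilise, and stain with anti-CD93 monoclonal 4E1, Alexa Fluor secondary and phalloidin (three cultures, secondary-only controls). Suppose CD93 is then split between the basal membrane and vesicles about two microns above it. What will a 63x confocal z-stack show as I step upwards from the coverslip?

I'll start with whether the microscope can separate the two pools. A 63x oil objective of about 1.4 numerical aperture, with the pinhole at one Airy unit, gives roughly 0.6–0.8 microns of axial resolution. Two microns is about three times that, so little basal signal should reach the vesicle plane. The blur would have to more than double to merge them.

I'm also treating stage travel as depth in the cell, although the sample and the immersion oil may differ in refractive index. That error doesn't cancel between planes, but in aqueous mountant it stretches distances by only roughly 15–20%, with little dimming this near the glass. A hardening mountant could flatten the cell somewhat. Neither should change the order of the layers.

Could 4E1 be showing me another protein? The secondary-only control lacks the primary, so it can't answer that. However, a cross-reaction would have to rival the real signal to redraw the picture, and HUVECs express CD93 abundantly. Membrane and vesicles are also natural places for it, and I'm taking that distribution as given. Knockdown would confirm specificity, but I see no reason to expect a different image.

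So, stepping up in roughly 0.3 micron intervals, I expect the widest outline at the coverslip, with CD93 as a diffuse or patchy sheet across the footprint, possibly stronger at the spreading edge, alongside peripheral actin and early stress fibres. By about one micron, that sheet should fade and the thin margins drop out of view. Around two microns, discrete CD93 puncta should come into focus in the thicker cell body, around the dark nucleus and inside a smaller rim of cortical actin. Each will persist for a few slices, then fade as I approach the top. A side view should show a basal line with spots above it, which a maximum projection would superimpose.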